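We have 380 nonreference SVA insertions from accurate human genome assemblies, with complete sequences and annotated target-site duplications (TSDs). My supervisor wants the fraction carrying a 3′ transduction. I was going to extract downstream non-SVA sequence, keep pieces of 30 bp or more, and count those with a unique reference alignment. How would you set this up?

That fraction would come out too low. Real transductions can be about 9 bp, often just the parent's TSD, and longer ones may also align to sibling insertions.

Keep everything except poly(A) and isolated tail substitutions between each element and its own downstream TSD. For short pieces, align the whole insertion to candidate parents with their flanks. Accept extra bases matching immediately after a parent's tail, starting with its TSD, and leave unmatched pieces unresolved. For multiple hits, exclude those followed by poly(A) or sharing a TSD pair with an SVA. Report the fraction with and without short calls.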